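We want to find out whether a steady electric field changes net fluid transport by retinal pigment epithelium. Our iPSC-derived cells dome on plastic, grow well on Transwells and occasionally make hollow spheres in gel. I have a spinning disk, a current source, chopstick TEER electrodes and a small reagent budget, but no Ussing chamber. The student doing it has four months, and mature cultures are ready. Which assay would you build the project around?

I'd build it around Transwells, measuring fluid transfer by weight. They give you a known area, access to both sides and a defined current across the epithelium.

1. Spend the first month establishing your detection limit. Expect a few microliters per square centimeter per hour, so 12 mm inserts should move tens of microliters overnight.
2. Add about 200 µL apically, match the liquid levels, then recover and weigh it after 16 to 24 hours on a 0.1 mg balance. Use sealed inserts to measure evaporation and recovery losses.
3. Deliver current through Ag/AgCl electrodes and medium-equilibrated agar bridges, piloting roughly 10 to 100 µA/cm². Report current density and the voltage estimated from TEER.
4. Compare sham and both polarities, aiming for four to six inserts each across three independent runs. Put bridges in the shams too, since agar exchanges water, and include cell-free inserts under current.
5. Check TEER and pH before and after, then stain for ZO-1, so you can recognize damage. Follow up any effect with ouabain to test its dependence on active transport.

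If weighing is still too noisy by week four, switch to dome volumes on the spinning disk. Domes are better for fast kinetics, although adhesion and stretch also affect their size. A field along the sheet can also make it migrate, deflating domes that would otherwise swell. Your RPE may not move, so track it and score only domes with stationary surroundings. If needed, titrate the PI3K inhibitor LY294002 to stall migration, treating shams too. Your spheres are too scarce to carry a four-month project.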